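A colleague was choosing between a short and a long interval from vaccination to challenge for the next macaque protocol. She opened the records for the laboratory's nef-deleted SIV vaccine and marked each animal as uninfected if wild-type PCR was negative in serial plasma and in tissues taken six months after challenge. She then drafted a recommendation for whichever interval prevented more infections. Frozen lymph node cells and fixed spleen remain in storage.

The recommendation is premature, because her tally may credit an interval with preventing infections that were merely contained. She should use the deleted protein as a marker, testing node T cells against challenge-only Nef peptides and staining spleen for wild-type Nef. Either signal, if reproducible without viraemia, suggests controlled or cleared infection. She should then compare intervals with overt, trace-only and entirely negative animals in separate columns, since the ranking could change. Neither assay has established accuracy, so she needs vaccine-only controls and should label the last column "no evidence of infection".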